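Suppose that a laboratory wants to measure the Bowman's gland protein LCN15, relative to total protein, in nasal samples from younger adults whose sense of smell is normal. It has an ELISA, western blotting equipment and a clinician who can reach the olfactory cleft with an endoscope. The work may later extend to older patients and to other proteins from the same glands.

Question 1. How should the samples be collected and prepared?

Use a small saline lavage with the head down, which yields about tenfold more LCN15 per unit protein than a sponge in the cleft. The volunteer goes face down, knees bent and forehead resting on the floor. Instil 1 mL of saline at 37 °C into one nostril, wait 1 minute, and collect what drains when the person stands. Freeze the sample in liquid nitrogen and hold it at −80 °C. After a total protein assay, use 1.82 µg per lane for blots or dilute to 2.5 µg/mL for ELISA. Express the result as LCN15 divided by total protein, which removes the unknown dilution by saline.

Question 2. A sponge can be placed under direct view, and its fluid has about sixteenfold more protein. Why is it the poorer choice here?

The assays are loaded by total protein, so what counts is the share of that protein that is LCN15. The sponge picks up some olfactory secretion, but its share is so small that the band is usually missing at a loading where most lavages show it clearly. Saline might reach deeper mucosa, or the sponge might retain LCN15 or draw in background protein, but none of these explanations has been demonstrated. The gain is confined to the ratio, since a millilitre of lavage contains no more LCN15 than a millilitre of sponge fluid.

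Question 3. What should the laboratory do when the work expands?

It should run a pilot. LCN15 is measurable in lavage from older adults, but whether lavage beats the sponge in them, or for other gland proteins, is an open question. In three or four representative people, lavage one side and then leave a sponge in the opposite cleft for 10 minutes. Dilute each sample to lie within the standard curve and compare target per unit protein. Adopt a method that is several-fold richer in most of them, and otherwise use the more convenient one throughout.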